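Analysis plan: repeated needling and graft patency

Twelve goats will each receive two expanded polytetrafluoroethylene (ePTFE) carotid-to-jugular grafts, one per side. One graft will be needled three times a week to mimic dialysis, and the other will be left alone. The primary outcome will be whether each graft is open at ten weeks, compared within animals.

Neither jugular remains ungrafted. When goats carry ePTFE opposite polycarbonate-bis urea, some develop bilateral jugular narrowing and brain swelling within about four weeks, requiring euthanasia. Laboratories report differing results, and this isn't established for two ePTFE grafts, but similar losses would remove entire pairs. We will therefore scan both jugulars preoperatively and weekly, observe neurological status daily, and include early deaths in patency counts. Bilateral narrowing or any neurological sign will trigger urgent veterinary review. We will then try one graft per remaining goat, an unproven precaution, and continue the same surveillance.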